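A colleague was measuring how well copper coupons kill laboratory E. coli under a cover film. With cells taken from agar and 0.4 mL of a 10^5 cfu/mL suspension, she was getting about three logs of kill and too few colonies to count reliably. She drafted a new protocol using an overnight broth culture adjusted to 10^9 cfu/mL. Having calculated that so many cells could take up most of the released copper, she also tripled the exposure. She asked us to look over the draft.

Raising the density is sensible, but drop the other two changes. Broth-grown cells are harder to kill than agar-grown cells, and tripling the exposure could remove the extra survivors she needs. Both matter much more than density.

Her calculation treats copper as a fixed dose and can underestimate killing by two logs or more. On the metal, expect roughly the same log reduction from 10^5 to 10^9 cfu/mL, possibly because the surface replenishes ions and also kills by contact.

She should keep her agar cultures and original timing, and suspend the cells in 1/500 nutrient broth. With R = log10(control count / copper count), expected survivors equal density × volume × 10^(−R). At 10^8 cfu/mL, that predicts 40,000 per coupon instead of 40.

The evidence is thin and results differ between laboratories, so she should run three densities side by side from at least three independent cultures, with equally timed inert controls. She can then regress R on log10 density and check that the slope's confidence interval excludes any change that matters. Her report should list the raised inoculum as a modification.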